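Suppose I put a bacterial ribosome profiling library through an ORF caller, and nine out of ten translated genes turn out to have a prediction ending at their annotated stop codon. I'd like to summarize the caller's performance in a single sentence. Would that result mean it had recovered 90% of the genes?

It would only show that something was called in those genes' frames. Even a tiny in-frame internal ORF uses the gene's stop, and some callers often report such fragments in bacteria, notably default Ribo-TISH filtered to each start's best call.

I need length in the test: one same-strand call and the gene must overlap by at least 70% of each. I'll compare that sensitivity with the 1% and stop-only scores, then check genes that match only loosely for short nested calls. My sentence will quote the 70% result.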